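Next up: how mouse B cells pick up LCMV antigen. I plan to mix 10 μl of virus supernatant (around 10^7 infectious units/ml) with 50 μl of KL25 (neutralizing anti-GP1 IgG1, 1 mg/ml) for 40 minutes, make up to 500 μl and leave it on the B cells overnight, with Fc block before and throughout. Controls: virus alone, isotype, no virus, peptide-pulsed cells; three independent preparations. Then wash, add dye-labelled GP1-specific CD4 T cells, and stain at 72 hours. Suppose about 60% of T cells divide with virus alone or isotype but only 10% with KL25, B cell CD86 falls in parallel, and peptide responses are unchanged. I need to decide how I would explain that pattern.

KL25 ends up at 100 µg/ml, ample to coat roughly 10^5 infectious units. The isotype result rules out a general IgG effect. Could immune complexes instead be suppressing the B cells through inhibitory FcγRIIB? Continuous Fc block makes that unlikely, and unchanged peptide responses indicate that the cells can still present and the T cells can still divide. Lower CD86 fits with less virus-driven activation.

The best explanation is that KL25 blocks GP1-dependent attachment or entry, so the B cells acquire less virus, become less activated and display less GP1 peptide on MHC II. Most presentation here therefore depends on an uptake route that neutralizing antibody can block.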